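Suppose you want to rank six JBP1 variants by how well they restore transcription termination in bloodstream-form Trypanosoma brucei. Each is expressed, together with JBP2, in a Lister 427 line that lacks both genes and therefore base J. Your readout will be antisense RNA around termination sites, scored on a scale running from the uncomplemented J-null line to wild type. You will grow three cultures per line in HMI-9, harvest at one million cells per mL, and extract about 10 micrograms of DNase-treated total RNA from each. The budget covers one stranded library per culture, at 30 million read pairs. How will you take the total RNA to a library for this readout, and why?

The scale runs from J-null to wild type, so the ranking depends on how cleanly those two separate. In T. brucei I expect a modest gap, because histone variants still support termination without J. Ten micrograms is ample for either poly(A) selection or ribosomal depletion, so input does not decide it.

Depletion initially appeals because readthrough RNA sounds like something that would lack a tail. But trypanosome polyadenylation is coupled to trans-splicing, which is directed by fairly simple pyrimidine-rich signals. A polymerase running into the opposing unit should meet usable signals by chance, so I expect some antisense RNA to be processed and polyadenylated.

Oligo(dT) beads would then do more than remove ribosomal RNA. They would favour readthrough that travelled far enough to be processed, while discarding nascent fragments and decay intermediates. Wild-type cells probably produce such fragments around termination sites too. Depletion would retain that background, potentially narrowing my scale, and would need custom probes against the fragmented trypanosome ribosomal RNA. Uneven removal would also cost usable reads.

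Selection will miss untailed readthrough and favour sites with good processing signals. However, I am comparing the same sites across closely matched lines, so that bias should largely cancel. Its preference for the ends of degraded transcripts matters little with intact RNA extracted in parallel.

False antisense could also come from genomic DNA, which the DNase should have handled, or from reverse transcriptase copying its own cDNA. Actinomycin D in a standard stranded protocol suppresses the latter. Random priming after fragmentation avoids concentrating reads at tails and internal A-rich stretches.

I would use poly(A) selection on about one microgram per culture, followed by fragmentation, random-primed synthesis with actinomycin D, dUTP strand marking and minimal PCR. Before committing the libraries, I would check by strand-specific RT-qPCR that selected RNA separates null from wild type at a few termination sites. I am fairly confident this will give a usable scale, though less sure that three cultures will resolve variants with similar activity.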